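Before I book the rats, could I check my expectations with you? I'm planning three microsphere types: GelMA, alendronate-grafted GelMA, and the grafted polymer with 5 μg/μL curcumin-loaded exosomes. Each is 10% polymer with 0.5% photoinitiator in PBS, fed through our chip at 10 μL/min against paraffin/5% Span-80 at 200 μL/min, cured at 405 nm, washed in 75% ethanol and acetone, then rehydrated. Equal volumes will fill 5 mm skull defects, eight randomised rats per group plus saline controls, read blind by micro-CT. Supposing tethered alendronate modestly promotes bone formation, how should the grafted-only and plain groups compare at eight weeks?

Those two groups share polymer concentration, curing, washing and implanted volume, and neither carries exosomes for the solvents to damage. Covalently attached alendronate should stay put through the washes.

Could grafting change the sphere size enough that you'd really be comparing surface areas? Droplet diameter mostly follows chip geometry, flow rates, oil viscosity and interfacial tension. You have the same chip, the same 20:1 flow ratio and plenty of Span-80 governing the interface. Grafting might nudge viscosity or swelling, but even 30% more swollen volume means only about 9% more diameter, or roughly 8% less surface per implanted volume. The packing and spaces for ingrowth would be much the same, so I can't see that mimicking or cancelling the alendronate effect.

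On your assumption, then, I'd expect modestly higher bone volume and defect coverage in the grafted-only group at eight weeks, reasonably attributable to the alendronate. With eight rats each, individual values will probably overlap and a small gain could miss significance, but the grafted group should come out ahead on average.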